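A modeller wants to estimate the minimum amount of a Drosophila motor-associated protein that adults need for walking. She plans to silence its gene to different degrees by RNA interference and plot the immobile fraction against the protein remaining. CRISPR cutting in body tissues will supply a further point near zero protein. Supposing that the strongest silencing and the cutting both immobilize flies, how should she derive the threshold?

Each point reflects protein loss plus any reagent effects, so a threshold presupposes that zero protein alone prevents walking. Matching treatments cannot establish this: strong silencing and body-tissue cutting of Drosophila pkm both leave adults stuck in food, unlike inherited loss. If her gene is comparable, the fitted minimum would mislead.

She should measure the zero point in two independent, sequence-confirmed nulls, flies inheriting no functional copy, under matching conditions. If they walk, she should run each reagent in them against reagent-free siblings, where persisting immobility is an artifact. She should fit a minimum only if the nulls are immobile.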